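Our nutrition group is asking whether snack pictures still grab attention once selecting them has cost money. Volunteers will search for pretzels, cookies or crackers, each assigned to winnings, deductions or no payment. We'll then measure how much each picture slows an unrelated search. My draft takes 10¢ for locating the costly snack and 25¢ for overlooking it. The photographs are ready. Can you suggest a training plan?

As drafted, locating that snack saves 15¢, which trains people to look for it. Attach no money to any error or timeout. Correctly locating it should cost 10¢ with 80% probability and otherwise pay 10¢. Flip the probabilities for the winning snack, and keep the neutral one at zero.

People who aren't told the rule generally go on responding to colors, but pilot this with photographs. Choose each target as the snack with the fewest correct selections. At debriefing, identify who linked snacks to money, because capture by the costly snack especially in that group suggests purposeful withholding.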